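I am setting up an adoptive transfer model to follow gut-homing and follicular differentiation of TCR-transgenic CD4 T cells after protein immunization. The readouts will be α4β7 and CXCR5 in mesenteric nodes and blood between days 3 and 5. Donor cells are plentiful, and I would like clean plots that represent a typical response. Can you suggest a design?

Most people would transfer plenty of cells, confirm on day 5 that a small transfer looks the same, and assume that any earlier competition could only depress α4β7. That check comes too late, and the assumed direction can be wrong. In OT-II responses to intraperitoneal ovalbumin and poly(I:C), large transfers elevate the α4β7+ fraction on day 3, yet doses agree two days later. CXCR5 frequency and relative egress show no detectable dose effect. Other receptors and regimens need their own check.

Run groups with 5,000, 50,000 and 200,000 cells under one immunization, and harvest on both days. Base the early comparison on nodes, as low-dose blood will be too sparse to phenotype. For each marker, take high dose minus low dose and use confidence intervals to see whether the gap closes.

Then adopt the smallest transfer you can measure reliably. If early blood work forces you higher, carry a low-dose node control alongside it and state how the early phenotype depends on dose.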